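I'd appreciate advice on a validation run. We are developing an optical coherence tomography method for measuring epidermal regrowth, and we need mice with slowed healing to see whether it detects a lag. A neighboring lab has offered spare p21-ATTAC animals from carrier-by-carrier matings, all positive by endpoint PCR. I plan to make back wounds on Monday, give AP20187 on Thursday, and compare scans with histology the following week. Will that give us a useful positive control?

It may give you no lag to detect. About two thirds of those positive mice should be heterozygous, assuming both parents were, and a lone transgene copy seems to kill poorly after one dose. Thursday is also late. Cells bordering a wound draw on existing mRNA to make p21 within a few hours, sometimes 90 minutes, and their help comes mainly at the start.

First, ask for genomic qPCR normalized to a reference gene and a known heterozygote. Take animals whose 2^(−ΔΔCt) is close to two for both drug and vehicle groups, and mate them together if you need more.

Next, move the injection to Monday, giving 2 mg/kg shortly before wounding. Treat some wild types too. Scan and photograph immediately and then daily through Thursday, and compare the scans with epidermal tongue lengths in early sections.

Finally, pilot this before trusting it as a standard, since the zygosity evidence is modest and not every lab sees the same effect. Confirm that Tuesday's sections show fewer dermal cells with p21 protein and that the photographs show a delay.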